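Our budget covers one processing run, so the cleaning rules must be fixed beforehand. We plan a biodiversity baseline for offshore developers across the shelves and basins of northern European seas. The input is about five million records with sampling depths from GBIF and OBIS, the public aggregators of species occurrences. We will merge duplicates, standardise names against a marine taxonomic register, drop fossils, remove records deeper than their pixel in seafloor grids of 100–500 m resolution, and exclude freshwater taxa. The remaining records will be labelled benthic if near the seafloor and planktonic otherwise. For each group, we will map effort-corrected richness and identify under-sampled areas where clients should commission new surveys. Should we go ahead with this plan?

Merging duplicates and standardising names will both leave some errors. A few surviving duplicates would slightly inflate effort, and unresolved synonyms would slightly inflate richness, but neither should redraw a regional map. Excluding freshwater taxa could matter in the brackish Baltic, where perch and roach are real residents, though that is a visible limit on scope which clients can understand.

The depth rule is more troubling, because it treats anything below the gridded seafloor as impossible. A pixel holds one representative depth for ground that varies. On a slope of five degrees, a 500 m pixel spans about 44 m vertically, so a perfectly recorded grab sample could lie 22 m below the central value. Even on flat shelves, tides, rounding, interpolation and positional error create discrepancies, and the rule allows none.

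Those small errors matter because benthic organisms live exactly at the cutoff. If the discrepancies are roughly symmetric, about half of the valid bottom records with independently measured depths will fall below their pixel and be deleted. Plankton sampled well above the bottom will almost all pass. The actual loss is uncertain, since some depths may have been copied from similar grids, and reported results for this kind of filter are mixed, but the expected direction is clear.

Could effort correction repair this? It might cope with random thinning, but all the species from one grab share a depth and position, so whole samples would vanish together, especially in hollows and channels. Their habitats could disappear from the richness estimates, and well-surveyed ground could appear neglected. Clients might then pay to fill gaps that our cleaning created.

We should not run the plan as written, because the risk of substantial benthic loss is high. Before the single run, we should replace that deletion with a tolerance reflecting local relief, grid error and positional uncertainty, labelling records within it, above or below the seafloor, as benthic. Records far deeper should be flagged and retained separately, so that we can check any apparent survey gap without reprocessing.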